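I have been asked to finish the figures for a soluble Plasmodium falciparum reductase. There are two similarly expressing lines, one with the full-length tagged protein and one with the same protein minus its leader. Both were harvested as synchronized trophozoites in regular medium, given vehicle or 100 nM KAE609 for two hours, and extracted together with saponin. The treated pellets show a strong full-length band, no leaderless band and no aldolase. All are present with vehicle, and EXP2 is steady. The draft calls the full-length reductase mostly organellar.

My first question is whether the surviving band could be cytosolic protein that failed to get out. That can happen at 100 nM, because some enzymes escape less readily than aldolase. If aldolase were my only evidence of release, I would repeat this with a 1 µM sample and base the claim on that.

But I also have the leaderless reductase. It is the same enzyme with the same tag, sitting in the cytosol at a similar level, and it left completely in this very extraction. So this dose is sufficient for this protein. I can read the retained band in the ordinary way and work from the samples I have.

First, I will copy the preparation details into the legend, including parasite age, saponin lot, the direct addition to 0.05%, the two PBS washes and solubilization in 2% SDS. I will also record the parasite equivalents loaded.

Second, I will choose an exposure within the linear range and measure the tag and EXP2 in every lane, subtracting local background.

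Third, I will work out tag/EXP2 for each pellet and divide each treated value by its own line's vehicle value. That gives retention, and I will display the leaderless result next to the full-length one so that readers can see why I trust it.

Fourth, I will reprobe for soluble luminal markers. EXP2 tells me that I recovered membranes, but damaged organelles could still have lost some contents and lowered my estimate.

Finally, naming the compartment takes microscopy. For that panel I need unfixed, extracted parasites on poly-lysine, photographed within about 15 minutes with mitochondrial and apicoplast markers. The blot by itself supports an organellar or membrane-associated pool.

If most of the signal is retained and it overlaps an organelle marker, the draft's sentence can stand as written.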